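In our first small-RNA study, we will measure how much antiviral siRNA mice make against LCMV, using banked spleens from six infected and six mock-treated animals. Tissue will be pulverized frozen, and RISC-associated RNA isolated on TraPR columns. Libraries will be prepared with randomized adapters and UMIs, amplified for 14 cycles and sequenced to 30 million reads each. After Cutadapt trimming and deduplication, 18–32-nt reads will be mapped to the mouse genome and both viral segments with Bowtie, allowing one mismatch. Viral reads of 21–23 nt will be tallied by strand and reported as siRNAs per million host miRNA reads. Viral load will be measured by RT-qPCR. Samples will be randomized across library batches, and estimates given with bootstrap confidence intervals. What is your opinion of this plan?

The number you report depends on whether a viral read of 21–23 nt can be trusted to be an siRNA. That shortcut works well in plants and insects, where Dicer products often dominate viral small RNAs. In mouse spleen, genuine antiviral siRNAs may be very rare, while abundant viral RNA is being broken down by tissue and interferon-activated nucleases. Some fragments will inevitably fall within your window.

TraPR should remove most of that free debris, which leaves the question of whether LCMV makes anything else that purifies with RISC. The answer comes from a small body of experimental data rather than from principle. Its segment termini give rise to abundant, largely Dicer-independent RNAs with a non-templated 5′ G. These survive TraPR, and although most are 20 nt long, the 21-nt forms could pass as siRNAs in your count.

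Checking needs no new libraries. Bowtie drops such reads or treats the G as a mismatch, so map with STAR in local mode, accepting up to three clipped bases and including them in read length. List the commonest viral reads and look for the extra G at both ends of both segments, where reverse-strand records show it as a trailing C. If these reads contribute little at 21–23 nt, they have barely affected your estimate. If they contribute much, the original tally probably overstates siRNAs.

I would proceed with that alignment and report the flagged reads separately. Retain other terminal reads, where likely siRNAs concentrate, and call the unflagged count siRNA-sized candidates unless it peaks near 22 nt on both strands.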